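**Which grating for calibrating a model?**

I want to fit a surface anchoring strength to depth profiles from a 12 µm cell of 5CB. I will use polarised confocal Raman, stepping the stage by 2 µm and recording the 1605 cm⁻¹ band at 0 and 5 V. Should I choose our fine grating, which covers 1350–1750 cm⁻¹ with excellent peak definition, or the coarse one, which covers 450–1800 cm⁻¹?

**Best answer**

Notice that you will be looking through the very material you are switching. Whenever a manipulation changes the route from a process to its readout, that change gets credited to the process. Mice lacking alpha-synuclein illustrate this: after spinal injury they can retain more nerve fibres yet walk worse, probably because weak dopamine drive keeps the surviving circuits from showing their worth.

Your route is the focused beam. The voltage changes the refractive index, so the focal volume shifts and distorts even with the stage still. Depths that lose more signal will seem to reorient more. Your fit would absorb this into a convincing but wrong anchoring strength, since depth differences in raw ratios can be mostly optical.

Take the coarse grating, because it captures the 625 cm⁻¹ band of 5CB. That band is insensitive to polarisation and comes from the same sampled volume. Confirm that it stays constant as you rotate the polarisation on a uniformly aligned, untwisted cell. Then divide 1605 by 625 in every spectrum, take off/on ratios of those values, and fit the resulting profile with the reference noise included.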